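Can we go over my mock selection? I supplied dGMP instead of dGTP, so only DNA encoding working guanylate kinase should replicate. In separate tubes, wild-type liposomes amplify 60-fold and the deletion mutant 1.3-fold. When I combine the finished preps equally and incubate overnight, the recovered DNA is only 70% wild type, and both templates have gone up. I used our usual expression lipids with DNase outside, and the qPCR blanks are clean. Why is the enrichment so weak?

My best bet is cross-feeding, with nucleotides made in wild-type liposomes reaching the mutant ones. Independent compartments should give about 98% wild type (60 versus 1.3), so 70% with both templates rising suggests the mutant is being rescued. The kinase makes dGDP, which is then converted to dGTP, and DNase stops neither from travelling. Despite their charge, enough can probably escape even from ordinary DOPC-based liposomes that support expression and replication well. DMPC and other short-chain lipids are leakier, particularly near their phase transition.

The next candidate is fusion or content exchange, especially if you freeze-thawed or pelleted the preps after combining them. Less likely is replication outside the liposomes because the DNase has faded overnight. Check that by confirming that a naked template spiked in late still disappears.

For the next selection, I'd add about 30 mol% cholesterol, which tightens lipid packing and lowers permeability. Scale your other lipids proportionally, for example to DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%, or use POPC as the base. Check that expression survives with all substrates supplied inside. The best cholesterol level is uncertain and some cross-feeding will probably remain, so repeat your separate and mixed incubations with and without it. Choose the membrane giving the best enrichment with enough recoverable wild-type DNA.

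The quickest test to distinguish leakage from fusion is to repeat the mixture with and without an external nucleotide scavenger, such as alkaline phosphatase or apyrase. Titrate it, and run each prep alone in parallel, because leaky vesicles may also lose ATP and other substrates. If mutant amplification falls while wild type holds up, transfer is through the outer solution and you may have a second fix. You can confirm this by giving mutant liposomes the vesicle-free, ultrafiltered outer solution from an incubated wild-type prep. If neither test points to cross-feeding, load the two preps with differently colored large dextrans and look for vesicles containing both.

Dilute the liposomes about tenfold in osmotically matched outer solution, which reduces both cross-feeding and fusion, and finish any freeze-thaw steps before mixing. Sample at 2, 4, 8 and 16 hours, since enrichment may peak before the wild type plateaus and the mutant catches up.

Include a mixture with only 1 to 10% wild type too. It supplies less shared nucleotide and better resembles a library with rare active variants, so it may enrich considerably better.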